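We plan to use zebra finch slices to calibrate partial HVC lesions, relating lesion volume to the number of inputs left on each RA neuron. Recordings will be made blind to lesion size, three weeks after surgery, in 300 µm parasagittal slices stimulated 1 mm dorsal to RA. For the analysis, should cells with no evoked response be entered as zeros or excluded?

Experimenter bias is the obvious concern with decisions about silent cells, but recording blind guards against it.

The harder issue is that you are measuring deliberate damage to a pathway with a preparation that can damage it again. When fibers travel at an angle to the cut, sectioning disconnects some of them, and the recording cannot tell you when a connection was lost.

A silent RA cell might thus have lost its last input to your lesion or to your vibratome. Entering zeros would overstate complete denervation, while excluding them would discard the strongest real effects.

Reduce that ambiguity at the bench. Straight parasagittal slices seem to lose HVC inputs that angled slices keep, probably because the axons swing out of plane despite linking nuclei at similar distances from the midline. Bisect the brain and fix each half, medial face down, to a ramp of about 26°, with the dorsal edge pointing downhill. As the gain is poorly documented, test this against flat mounting of the opposite hemisphere in unlesioned birds. Better preservation should show up as a bigger maximal current with no matching rise in single-fiber current. Adopt the better plane for every bird, then keep the zeros from healthy cells and report counts as lower bounds alongside identically cut controls.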